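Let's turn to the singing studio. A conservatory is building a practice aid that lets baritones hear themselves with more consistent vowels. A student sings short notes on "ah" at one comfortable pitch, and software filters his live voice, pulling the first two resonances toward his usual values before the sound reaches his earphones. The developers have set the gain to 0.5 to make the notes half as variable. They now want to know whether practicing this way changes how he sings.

Their first job is to find out what reaches his ears. On paper, heard = median + gain × (produced − median). In practice, the software has to estimate each resonance, or formant, and filter the voice to move it. Both operations add error. Because note-to-note differences are already small, that error can make up most of what remains.

With speech, even a gain of zero can leave roughly half the deviation. That is a thinly supported mid-vowel figure from one implementation, and we don't know whether the remainder is audible. Singing needs its own measurement.

So record the microphone and the earphone feed together, and extract formants afterward with a separate tracker. Saved targets tell you only what the software attempted. Average the same stretch of both signals, say 40–60% of each vowel, adding 5–30% if corrections within a note interest you.

Express each formant in cents, as 1200 × log2(F / baseline median), taking offline medians for that singer, vowel and window. Square the two values, add them and take the square root. That is the note's distance. Divide each singer's mean heard distance by his mean produced distance, and you have R, the fraction remaining.

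Now for the decision that matters most. Try zero first, and turn the gain up only if R comes out clearly under 0.5. The developers' setting is probably too mild, though intermediate settings remain untested. Run gain 1 too, expecting R near 1, and look for bad tracks or constant offsets that could inflate the ratio. Report everyone's R, having agreed beforehand to exclude attenuation failures of 1 or more.

Only then interpret the singing. Follow it in sets of about 15 notes, using 95% ellipse areas to tell wider scatter from a drifting vowel. If nothing changes, remember that the singer may still be steering by the variation you left him.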